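What if a control moves? Bat torpor is often scored against skin temperature just before flight. In cool places that temperature can itself be low, so chilled animals are classed as normal and torpor is underestimated.

Likewise, ultraviolet light adds deep pigment to one face of a mouse ear while the shaded face, for unknown reasons, loses it. Comparing faces overstates the gain. In both cases a lowered reference makes the measurement look high.

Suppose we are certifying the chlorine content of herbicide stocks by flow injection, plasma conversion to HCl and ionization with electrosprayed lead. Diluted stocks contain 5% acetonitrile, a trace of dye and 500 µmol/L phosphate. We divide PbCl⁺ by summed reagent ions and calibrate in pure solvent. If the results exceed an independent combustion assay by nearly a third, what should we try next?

Examine the denominator first. The reagent ions, like the departure temperature and the shaded face, are lowered by the conditions under study. At this phosphate level about 70% remain, while PbCl⁺ keeps about 90%. Dividing 0.9 by 0.7 gives roughly 1.3, enough to make good stocks seem overstrength.

Depletion thus predicts three times the real loss, probably because its product, PbH₂PO₄⁺, continues to ionize HCl. Lead is worth retaining, since aqueous formation constants usefully identify it as chloride-selective. Drop the division, measure a fixed chlorine standard in the stock matrix, and correct by its response. Spiked stocks should then give recoveries near 100%.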